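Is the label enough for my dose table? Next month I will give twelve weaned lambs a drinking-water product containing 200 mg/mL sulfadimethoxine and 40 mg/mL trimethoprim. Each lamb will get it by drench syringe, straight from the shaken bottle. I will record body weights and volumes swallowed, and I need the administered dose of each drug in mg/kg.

Yes, the label is enough. For each drug, multiply the labelled concentration by the volume given and divide by body weight. If your protocol calls for 6 mL in a 30 kg lamb, that is 40 mg/kg sulfadimethoxine and 8 mg/kg trimethoprim.

The time to distrust this arithmetic is when the product is made into a concentrated stock and pumped into a water line. Most of the trimethoprim can then be lost before the animals drink, even with sulfadimethoxine close to target, and both need measuring at the trough. Your lambs get well-mixed, undiluted product directly, so there is no stock tank or pipework in which the two could part company.

Shake the bottle as directed, check the syringe's volume and note any spillage. Head the column "administered dose", because the 5:1 ratio will not carry over to plasma. In weaned lambs, hardly any swallowed trimethoprim reaches the blood.

For the table you describe, go ahead and calculate both doses from the label.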